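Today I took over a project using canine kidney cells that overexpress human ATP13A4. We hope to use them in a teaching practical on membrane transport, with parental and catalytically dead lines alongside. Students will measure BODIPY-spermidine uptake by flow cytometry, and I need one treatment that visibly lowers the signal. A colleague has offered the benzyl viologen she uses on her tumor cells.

I should first try a 30-minute pretreatment with 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, which competes for uptake. My colleague's drug can inhibit native uptake in her line yet do nothing against overexpressed ATP13A4 in mine.

I will follow pretreatment with 1 µM probe for two hours, wash, and compare each line with its vehicle control. I want the gap between wild type and mutant to shrink while the cells stay viable. The overexpression evidence covers only one cell background, so I will pilot both drugs before writing the handout.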